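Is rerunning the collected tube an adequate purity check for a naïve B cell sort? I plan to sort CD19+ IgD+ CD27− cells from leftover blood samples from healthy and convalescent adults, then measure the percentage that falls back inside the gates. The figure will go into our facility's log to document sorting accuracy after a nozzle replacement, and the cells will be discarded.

Reanalysis with the sorting markers tells you whether collected events match the gate, but it cannot tell you whether those cells have met antigen.

That distinction matters when someone compares groups and attributes a difference to naïve cells themselves. In human blood gated on CITE-seq signals, IgD+ CD27− cells can include many memory cells, to an extent that can depend on disease. Reports differ from lab to lab, and fluorescence-sorted preparations appear considerably cleaner, so anyone making that claim should check receptor mutations in their own fractions.

Your figure documents how accurately the instrument sorts. A memory cell that meets your gate and lands in the tube has been sorted correctly. Receptor sequencing or extra CD20, CD21 and CD24 gates would add nothing to that assessment.

Flush the sample line to prevent carryover, run an aliquot with unchanged settings, and divide the number of live single cells inside the original gates by all live single cells acquired. Log that percentage, and return the sorter to service if it meets your facility's criterion.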